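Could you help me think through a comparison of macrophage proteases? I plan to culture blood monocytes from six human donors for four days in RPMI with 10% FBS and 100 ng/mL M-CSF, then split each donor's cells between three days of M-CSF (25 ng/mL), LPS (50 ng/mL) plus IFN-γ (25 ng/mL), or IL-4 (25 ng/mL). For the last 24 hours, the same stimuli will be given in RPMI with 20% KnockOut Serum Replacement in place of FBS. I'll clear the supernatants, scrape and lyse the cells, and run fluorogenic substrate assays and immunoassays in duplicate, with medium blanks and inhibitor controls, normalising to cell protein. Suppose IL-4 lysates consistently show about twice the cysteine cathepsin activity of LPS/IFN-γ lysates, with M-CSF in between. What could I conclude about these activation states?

I picture what one of these macrophages experiences. It spends four days maturing in M-CSF, then two responding to its assigned stimulus, by which time its programme is well established. On day six, after a brief medium change, it loses serum growth factors but receives albumin, lipids, insulin and transferrin, so it isn't starved. It also meets the same stimulus again, which stays until harvest.

Could that last day erase or manufacture the difference? IL-4, IFN-γ and M-CSF need no serum to signal. LPS loses help from serum LPS-binding protein, but 50 ng/mL is ample for a CD14-bearing cell primed with IFN-γ. The new lipids and insulin may adjust lysosomal metabolism, though all three groups receive them, and mature cathepsins generally persist for many hours to days. To create a twofold gap, the switch would have to act strongly and selectively on one group despite continued stimulation. A modest shift in absolute levels seems much likelier.

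At harvest, scraping and prompt cold lysis leave the cell no time to change its programme. Its cathepsins do, however, leave their lysosomes, meet cytosolic cystatins and enter an optimised buffer. I am therefore measuring net extractable activity, which is a fair basis for comparison, although it isn't the rate of proteolysis inside a living cell. The inhibitor controls support the enzyme class, and the immunoassays will show whether abundance follows activity.

I would conclude that IL-4 macrophages have about twice the cysteine cathepsin activity per unit protein of LPS/IFN-γ macrophages under these conditions, with M-CSF cells intermediate. That fits the greater lysosomal degradative capacity expected with IL-4, and I see no reason to change the serum replacement step. I would use the supernatant results to judge separately whether secretion follows the same order.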